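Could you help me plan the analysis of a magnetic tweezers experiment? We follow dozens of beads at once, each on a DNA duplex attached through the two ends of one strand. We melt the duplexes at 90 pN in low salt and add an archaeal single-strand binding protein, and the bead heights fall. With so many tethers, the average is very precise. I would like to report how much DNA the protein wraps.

Averaging cannot remove an effect common to every tether. Your peeled strands probably remain attached, and protein that links them to the loaded strands would split the tension, lowering the beads without wrapping anything.

First, subtract the extension at 45 pN from that at 90 pN on a bare single-strand curve. Expect roughly 0.05 nm/nt for complete linking, and less for partial linking. Next, digest the unanchored strand with exonuclease, verify single-strand elasticity, and repeat under identical conditions, confirming comparable occupancy. Whatever drop disappears required the complement. Estimate wrapping only from the digested tethers, across several forces.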